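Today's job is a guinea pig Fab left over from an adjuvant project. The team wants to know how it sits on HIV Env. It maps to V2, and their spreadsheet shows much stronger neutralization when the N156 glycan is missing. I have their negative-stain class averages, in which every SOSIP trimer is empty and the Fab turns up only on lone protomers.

Ordinarily I would blame Fab-driven disassembly and stabilize the apex further, but that could bury the epitope. The gain without N156 suggests that this Fab needs an occluded-open trimer, whose protomers rotate apart while staying assembled. I will therefore image it on an otherwise stabilized N156Q trimer, keeping N160. Some N156 mutants bind PGT145 poorly and misfold more often, so I will check binding before choosing that column and confirm intact trimers by EM before adding Fab. The precedent is slim, so I will image the parent with Fab alongside.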